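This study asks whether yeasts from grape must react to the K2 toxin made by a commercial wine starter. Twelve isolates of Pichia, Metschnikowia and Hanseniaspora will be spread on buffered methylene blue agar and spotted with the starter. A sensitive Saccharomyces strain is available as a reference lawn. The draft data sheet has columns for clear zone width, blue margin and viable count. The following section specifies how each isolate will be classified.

Cell shape will be added as an outcome, and incubation will be extended. A lawn can respond late with a raised white ring rich in elongated cells while remaining uncleared, unstained and fully viable. The three existing columns measure only inhibition or death, so their agreement cannot establish a negative.

1. We will cure the starter on rich medium with about 5 µM cycloheximide, then confirm that the satellite double-stranded RNA is gone and the reference lawn is no longer killed. Parent and derivative will be spotted on each plate.
2. Clearing and staining will be scored around day five, and all plates will be retained.
3. White or raised rings will be logged at every reading. A known halo-forming pair will set the endpoint if we can obtain one. Otherwise, we will read on alternate days for two weeks, an unvalidated starting schedule.
4. Cells from the ring, or beside the starter if none forms, will be suspended in buffered saline. Distant lawn and lawn beside the cured spot will be sampled likewise.
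5. Each sample will be scored in a counting chamber as elongated cells divided by normal cells, with the shape criterion fixed beforehand.
6. Suspensions will be adjusted to 1,000 cells/mL, 100 µL will be plated, and colonies will be counted after three days. Relative viability will be the ring count divided by the distant-lawn count. This step remains necessary because halos can accompany killing.
7. About ten independent replicates will be compared, using Welch's t-test where variances differ.

Each isolate will receive separate calls for inhibition, death and morphology. Only those lacking all three at the endpoint, with working controls, will be labeled "no response detected." Apparent negatives without late readings or microscopy will be labeled "no killing detected; morphology not assessed."

Because nutrition and temperature also affect elongation, toxin attribution will require no halo around the cured derivative. Even that shows only satellite dependence. Evidence for these halos is narrow, so we make no prediction of their frequency.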